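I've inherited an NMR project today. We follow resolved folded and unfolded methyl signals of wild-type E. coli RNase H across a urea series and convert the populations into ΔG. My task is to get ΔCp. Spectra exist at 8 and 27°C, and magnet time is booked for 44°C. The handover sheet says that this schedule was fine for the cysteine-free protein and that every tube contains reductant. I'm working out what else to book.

I must add temperatures so that 8°C can be tested against an independent curve. I'll get duplicates at 15, 21, 27, 36 and 44°C, fit Gibbs-Helmholtz to those, and extrapolate downward. Wild-type apparent ΔG flattens below 15°C, even with reductant, and the effect requires a cysteine, so the variant offers no reassurance. My peak analysis still assumes two states, and a three-point fit would silently absorb the excess as a smaller ΔCp. If 8°C sits high beyond replicate and prediction error, I'll leave it out and record why.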